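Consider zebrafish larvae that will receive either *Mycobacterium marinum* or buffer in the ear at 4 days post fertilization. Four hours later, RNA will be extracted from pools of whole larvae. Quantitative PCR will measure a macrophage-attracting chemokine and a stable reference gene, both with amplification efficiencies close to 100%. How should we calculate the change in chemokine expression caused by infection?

Start with what contributes to the signal. In an image, a cell contributes only if it falls within the chosen outline. That causes trouble in ears infected at this age, because macrophages gather around the otic vesicle and an interior count omits them. Measuring recruitment would therefore require a look at the surrounding tissue against mocks.

Here the whole larva is lysed. Transcripts reach the tube from either side of the vesicle wall, so there is no counting boundary and the standard calculation applies.

Each cycle doubles the product, making the starting amount proportional to 2^(−Ct), where Ct is the threshold cycle. Dividing by the reference amount corresponds to subtracting cycles:

ΔCt = Ct(chemokine) − Ct(reference).

Comparing treatments then gives:

ΔΔCt = mean ΔCt(infected) − mean ΔCt(buffer).

The buffer group allows for expression caused by the injection itself. Run the statistics on ΔCt values from independent pools, and report 2^(−ΔΔCt) as the fold change in whole-larva expression.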